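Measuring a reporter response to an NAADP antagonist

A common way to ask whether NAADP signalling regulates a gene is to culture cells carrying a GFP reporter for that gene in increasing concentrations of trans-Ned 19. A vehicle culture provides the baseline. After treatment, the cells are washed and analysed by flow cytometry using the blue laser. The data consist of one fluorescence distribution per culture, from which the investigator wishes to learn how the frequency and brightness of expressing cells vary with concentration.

The signal in a GFP detector is the sum of reporter fluorescence, autofluorescence and any light from compounds in the cell. Although trans-Ned 19 is excited at about 350–365 nm, it can contribute to this sum with the UV laser switched off. A boundary drawn on vehicle cells may therefore yield a reproducible, dose-dependent rise that is false. By calculation, moving a normally distributed negative population up one standard deviation turns 0.5% false positives into about 6%, which matters most for dim reporters and small effects.

Each concentration therefore needs its own boundary.

1. Expose GFP-negative cells to vehicle and every concentration, handling and acquiring them exactly like the reporter cells.
2. Find the 99.5th percentile of each negative sample.
3. Score each reporter culture against the value for its own concentration.
4. For brightness, subtract the corresponding negative median on a linear scale.

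The interference is documented by only one laboratory, and no general correction factor exists. If treated negatives show no shift at any dose on the instrument used, a single boundary suffices.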